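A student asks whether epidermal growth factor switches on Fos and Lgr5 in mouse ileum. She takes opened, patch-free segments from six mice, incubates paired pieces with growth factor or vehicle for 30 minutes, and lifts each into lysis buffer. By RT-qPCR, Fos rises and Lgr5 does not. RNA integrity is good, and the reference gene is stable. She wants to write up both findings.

**1. What would a hasty verdict of "the Lgr5 response was lost in the medium" get wrong?**

It would assume that the tissue had time to come apart. In overnight culture, ileal villi detach and can take all the detectable response with them. The medium and rinses must then be spun down and the pellet analyzed as its own RNA sample. Her incubation lasted 30 minutes, so the villi are still on the segments and went into the lysis buffer.

**2. How should she analyze her samples?**

She should use the ordinary whole-segment calculation. For each piece, ΔCq is the target Cq minus the reference Cq. For each mouse, fold change is 2^−(treated ΔCq − control ΔCq), and she can test the six pairs of ΔCq values. Every piece lacks a Peyer's patch, so her pairs already match in that respect.

**3. What can she report?**

She can report that Fos was induced and that Lgr5 showed no detectable change in whole segments at 30 minutes. Later responses remain untested, but her harvest needs no repeating.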